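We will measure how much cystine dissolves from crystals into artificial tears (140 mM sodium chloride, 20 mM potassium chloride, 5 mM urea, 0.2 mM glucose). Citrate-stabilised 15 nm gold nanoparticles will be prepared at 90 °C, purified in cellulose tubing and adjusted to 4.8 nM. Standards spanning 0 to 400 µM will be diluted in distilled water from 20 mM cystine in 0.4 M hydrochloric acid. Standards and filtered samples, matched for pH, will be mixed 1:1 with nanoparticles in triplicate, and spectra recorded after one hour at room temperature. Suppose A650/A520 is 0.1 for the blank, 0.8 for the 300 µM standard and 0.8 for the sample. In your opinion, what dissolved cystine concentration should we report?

Matching ratios suggest 300 µM, a believable value given cystine's solubility of roughly 0.5 mM near neutral pH. If that answer proved wrong despite a red blank and a smooth calibration, the cause would have to be something that aggregates gold in the sample but is missing from the standards.

That leads back to the dilution step. The standards are made in distilled water, whereas the sample contains 160 mM monovalent salt, or 80 mM after mixing. Citrate-coated gold stays dispersed through charge repulsion, which typically begins to fail at several tens of millimolar salt. Dialysis removes free citrate and can reduce that margin further. Over an hour, the tears alone are therefore likely to raise A650/A520 substantially, possibly all the way to 0.8. A water blank cannot reveal this, and neither filtration nor pH matching removes the salt.

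The acid stock adds a smaller mismatch. The 300 µM standard carries 6 mM hydrochloric acid, leaving about 3 mM salt after neutralisation and mixing. This is unlikely to aggregate the particles by itself, and comes nowhere near matching the sample's ionic strength.

No cystine concentration should be reported from these readings. The apparent 300 µM is probably an overestimate, and the signal could occur with almost no dissolved cystine. The deciding control is cystine-free artificial tears, filtered, pH-adjusted and incubated identically. If it leaves useful signal range, the standards should be remade in that matrix. If it aggregates strongly, as expected, samples could be diluted roughly tenfold and read against equally diluted matrix standards, provided sensitivity remains adequate. Otherwise, cystine should be measured by LC–MS or by HPLC after derivatisation.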